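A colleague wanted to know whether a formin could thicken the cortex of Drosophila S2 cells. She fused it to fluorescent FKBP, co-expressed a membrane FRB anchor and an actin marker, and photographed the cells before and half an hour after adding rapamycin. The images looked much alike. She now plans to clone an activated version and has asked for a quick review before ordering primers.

These images cannot show that the formin is inactive unless it reached the membrane. A protein bound to actin may stay where it is despite a working anchor.

Before cloning, she should co-express free FKBP in another color. If rapamycin moves neither protein, the drug or anchor needs attention. If it moves only free FKBP, she should temporarily dismantle the filaments that may be holding the formin.

After baseline images, she should give 500 nM latrunculin A together with 1 µM rapamycin and take a frame at least every minute. Small actin foci and formin at the membrane, expected at roughly 15–20 minutes, are her signal to rinse. Three warm rinses over about three minutes, each containing 1 µM rapamycin, remove the latrunculin. She should record immediately and continue for tens of minutes. More peripheral and less central actin than in cells treated identically without rapamycin would support her idea.

These conditions come from overexpressed DAAM1 alone, so she should confirm that her fly cells lose and rebuild their actin at this dose.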